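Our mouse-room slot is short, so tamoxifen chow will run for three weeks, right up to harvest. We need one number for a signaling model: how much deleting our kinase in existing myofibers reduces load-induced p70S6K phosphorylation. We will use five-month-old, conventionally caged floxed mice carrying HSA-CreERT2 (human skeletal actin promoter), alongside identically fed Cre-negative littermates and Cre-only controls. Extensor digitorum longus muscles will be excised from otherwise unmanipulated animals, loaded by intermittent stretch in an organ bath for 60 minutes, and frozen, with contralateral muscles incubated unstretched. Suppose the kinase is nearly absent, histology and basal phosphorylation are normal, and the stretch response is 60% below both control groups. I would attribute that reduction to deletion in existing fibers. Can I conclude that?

Your attribution requires that the deletion occur in fibers that were already there, and that nothing else separating the groups explain the weaker response.

The skeletal actin promoter restricts CreERT2 to differentiated muscle, but it does not distinguish old fibers from new ones. With tamoxifen present until harvest, a newly formed fiber could also recombine, so the question is whether your design produces many. At five months, developmental growth is essentially over, and an uninjured EDL in an ordinary cage makes very few new fibers in three weeks. Normal histology would agree with that. The load comes only after excision, and 60 minutes is far too short for satellite cells to divide, differentiate and fuse. Any occasional nucleus added during feeding joins an existing fiber anyway.

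Having no washout also means that tamoxifen, and any reduced food intake from the chow, could still be affecting signaling to p70S6K. However, your identically fed littermates share that exposure, and the Cre-only group covers effects of the recombinase. A deficit against both cannot readily be assigned to the diet, the floxed allele or Cre itself. The number will describe tamoxifen-fed muscle, with that condition matched across the comparison.

Could the muscles simply be unhealthy, or responding to the bath? Normal histology and basal phosphorylation argue against general deterioration or a shifted baseline, while the unstretched contralateral muscles account for excision and incubation. Three weeks might have been too short to clear the protein, but its near absence settles that. The kinase could act directly in the pathway or further upstream, including on how fibers sense load, and either would still be an effect of deleting it.

So yes, with those results you can conclude that deleting the kinase in existing myofibers reduces stretch-induced p70S6K phosphorylation by about 60% in this ex vivo EDL preparation. Go ahead with the schedule as planned.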